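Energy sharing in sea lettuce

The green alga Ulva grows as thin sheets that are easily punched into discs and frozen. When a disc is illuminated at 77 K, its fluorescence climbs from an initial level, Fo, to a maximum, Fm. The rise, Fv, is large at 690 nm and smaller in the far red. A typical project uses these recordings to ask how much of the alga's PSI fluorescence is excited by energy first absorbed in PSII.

Measure the spectrum of Fv/Fm before choosing a PSI wavelength, and detect where that ratio is lowest. In leaves, PSII emission extends as a smooth tail beyond the PSI band. Its Fv/Fm is about 0.8, against about 0.2 for PSI, so any admixture looks like extra spillover. Neither the PSI peak nor the longest available wavelength minimises it. The leaf minimum lies near 750 nm, but the evidence covers only a few flowering plants, and an alga's minimum must be located afresh.

1. Give all discs the same pretreatment. In leaves, thirty minutes of weak far-red light induces State 1, which makes the tail clearer but also raises spillover relative to State 2.

2. Using fresh, matched, replicated discs, measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm. Record the Fm spectrum too.

3. Select the minimum of R. If it lies at an edge of the scan, extend the range.

4. Describe the PSII share as γ(λ) = (a + bλ)/Fm(λ). Fit R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI across the far-red readings by least squares, obtaining a, b and RI, the ratio for pure PSI. Repeat with a gently curved, declining tail, expecting γ to move by a few hundredths. Avoid templates from isolated PSII particles, whose vibronic shoulder can misrepresent intact tissue.

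5. Accept the fit only if it reproduces the trough, places RI below every measured R, and keeps γ between zero and R(λ)/R690.

6. At the chosen wavelength, calculate S = [R(λ)/R690 − γ]/(1 − γ), the fraction of PSI fluorescence at Fm due to spillover. Also report S for γ from 0 to 0.20.

This treatment assumes pure PSII emission at 690 nm, a wavelength-independent Fv/Fm for each photosystem, and constant intrinsic PSI fluorescence during induction. Its numbers do not apply at room temperature.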